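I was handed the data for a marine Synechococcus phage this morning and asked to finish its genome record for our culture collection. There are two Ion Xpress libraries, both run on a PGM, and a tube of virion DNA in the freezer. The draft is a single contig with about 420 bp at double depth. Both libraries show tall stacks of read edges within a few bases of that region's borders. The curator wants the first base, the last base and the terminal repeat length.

I could copy out the stack positions, but they only tell me where the sequenced fragments ended. If the preparation underrepresents a genome tip, the stack and the depth boundary both retreat inward, and a second library can do exactly the same. With this chemistry, one end can be about 75 bp short even when the other is right. That would be a sizeable part of this repeat. The evidence is narrow and the cause unknown, so I cannot simply add 75. I need to measure both ends on the DNA in the freezer.

1. I will confirm that reads bridge the contig ends, since the assembler probably cut a collapsed circle arbitrarily.
2. For each base, I will divide mean coverage in the next 100 bp by that in the previous 100 bp. I want a local maximum above 1.8 followed by a minimum below 1/1.8, each with one window above 1.8 times the genome mean.
3. I will count read edges and choose the strongest peak near each boundary as a candidate.
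4. I will order two outward-facing primers within the repeat, each 150–250 bp from its candidate, and have the virion DNA Sanger-sequenced directly, well past both predictions. A PCR product would only show me its own ends.
5. In each trace, I will look for an untemplated A where the signal roughly halves, because one copy ends while the other continues. The base before that A is my terminus.
6. I will recompute the repeat length from those two bases.

Meanwhile, a close relative with verified termini could warn me of a shortfall. If the curator needs an entry now, I will write that both positions are approximate, either could lie roughly 75 bp further out, and 420 bp is a likely minimum. I will not turn peak width or library agreement into an error bar.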